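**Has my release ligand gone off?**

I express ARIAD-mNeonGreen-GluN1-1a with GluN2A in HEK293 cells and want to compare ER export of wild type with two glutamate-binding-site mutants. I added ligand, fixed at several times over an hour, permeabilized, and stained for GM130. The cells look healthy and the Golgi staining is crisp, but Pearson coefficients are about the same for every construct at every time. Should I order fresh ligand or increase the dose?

**Best answer**

Stain the surface of unpermeabilized cells 60 minutes after release before changing the ligand. Wild-type GluN1/GluN2A can arrive there strongly with no detectable increase in GM130 overlap, so your coefficients are compatible with successful release. Fast passage or a small exported fraction could explain this. Golgi bypass is also possible, but unproven.

Here is the full procedure.

1. Use one part tagged GluN1-1a to two parts untagged GluN2A. Avoid moving the module onto GluN2A, where it can allow escape without ligand.
2. Roughly 24 hours later, treat with 1 µM ligand for an hour. Leave a matching well of each variant untreated, and also treat a well containing only tagged GluN1-1a. Neither should show appreciable surface labeling.
3. Give the cells seven minutes in 4% paraformaldehyde. Keeping all buffers free of detergent, label with anti-mNeonGreen and a spectrally separate secondary, then fix again.
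4. Measure whole cells, aiming for at least 50 per condition from independent transfections. Divide background-subtracted antibody signal by the cell's own mNeonGreen fluorescence to correct for expression.
5. Express the ratios relative to released wild type, take logarithms, and fit variant and ligand as factors. Expect a moderate defect to remove about a third of the signal and a severe one to leave around a tenth or less.
6. See whether steady-state surface levels show similar deficits, which would support an early trafficking problem. If faster internalization is plausible, test antibody uptake too.

The flat Golgi curve rests on limited fixed-cell evidence, and not every laboratory agrees, so verify it yourself. Stain wild-type surfaces at 0, 30, 60 and 120 minutes. Also image GluN1/GluN3A at 0 and 30 minutes, scoring mean green inside the GM130 mask over mean green outside. If that ratio increases while your GluN2A wild type stays level but reaches the surface, your ligand is fine.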